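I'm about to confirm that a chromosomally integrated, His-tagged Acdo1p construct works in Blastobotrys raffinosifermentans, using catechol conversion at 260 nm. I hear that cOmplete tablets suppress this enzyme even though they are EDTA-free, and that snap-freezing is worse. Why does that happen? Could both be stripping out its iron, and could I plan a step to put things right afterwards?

Most people would first add iron or desalt, but you should not count on either as a rescue. The cocktail itself suppresses activity, sometimes by more than 90%, yet the ingredient responsible is unknown. It is also unknown why liquid nitrogen destroys activity, or why lysate loses around half in a day at 4°C. Iron loss is therefore only a guess. At 1 mM, ferric chloride gives already active enzyme no boost, while ferrous sulfate cuts its rate roughly in two.

Fortunately, prevention works without an explanation. For enzyme you want to keep, do the metal affinity purification promptly, desalt into PBS, pH 7.4, and refrigerate at 4°C. It stays almost fully active for about eight weeks, which could reflect the new buffer as well as the removal of other cell contents.

To confirm your construct, break fresh cells cold near pH 7.5 with neither tablets nor EDTA. Read the lysate straight away with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, include an active control, and judge the construct by its rate above the empty vector's.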